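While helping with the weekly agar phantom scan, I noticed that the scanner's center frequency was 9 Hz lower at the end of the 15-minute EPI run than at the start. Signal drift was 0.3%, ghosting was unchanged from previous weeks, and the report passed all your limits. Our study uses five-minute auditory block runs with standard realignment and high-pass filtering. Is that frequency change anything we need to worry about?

No, that's a small, normal drift. EPI warms the gradient coil and nearby passive shims, which shifts the field slightly, and 0.6 Hz per minute is unremarkable.

At that rate, a five-minute run would drift about 3 Hz. With a typical phase-encoding bandwidth of 15 to 40 Hz per pixel, the image would slide about 0.1 to 0.2 voxels, which realignment corrects. High-pass filtering handles the slow intensity change, and your 0.3% signal drift and stable ghosting are both reassuring.

Carry on with your protocol as it is. You may see a gentle ramp in the motion estimates along the phase-encoding axis, which can be this drift rather than head movement. Log the frequency change each week, and tell the physicist if it rises to several times its usual value or comes with new ghosting or failed limits. Note any diffusion scan just beforehand, since its extra heating can change the reading.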